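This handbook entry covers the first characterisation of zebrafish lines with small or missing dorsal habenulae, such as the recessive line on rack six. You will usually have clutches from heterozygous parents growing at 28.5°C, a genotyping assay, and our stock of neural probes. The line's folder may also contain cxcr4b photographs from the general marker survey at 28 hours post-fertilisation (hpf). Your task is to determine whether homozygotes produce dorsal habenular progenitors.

1. **Fix half the clutch at about 36 hpf and half at 48 hpf.** This choice matters most. The twin cxcr4b domains in survey photographs are largely pineal projection neurons, which a mutant can keep despite having no habenular progenitors. At 28 hpf, healthy habenulae are unstained or contain just a few positive cells on the left. Log those photographs as inconclusive.

2. **Process the younger half for fluorescent cxcr4b in situ, HuC/D and DAPI.** Acquire dorsal confocal stacks so that neighbouring structures can be resolved.

3. **Draw around the pineal before scoring.** Then enter one score for each habenula beside it. Follow anatomical boundaries, as HuC/D stains neurons in either organ.

4. **Read the siblings first.** Unless essentially all show habenular cxcr4b, a blank mutant cannot be interpreted. The recommended ages derive from few embryos, so this also checks them in your hands. Give delayed mutants time to reach the same stage.

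5. **Stain the older half for brn3a.** This reveals whether post-mitotic habenular neurons followed. Do not count the tectum, which is close by and also positive.

6. **Investigate partial losses.** DAPI shows whether the territory has shrunk or its cells are simply dimmer. Assess the upstream genes pax6a, neurog1 and neurod4 inside that territory, because their widespread expression can disguise a local deficit.

7. **Inspect the internal controls.** Retained cxcr4b in the retina, brn3a in the tectum and HuC/D in the pineal make a bad stain or a general neurogenesis defect unlikely. Some mutations do affect the pineal too.

8. **Record the conclusion by genotype.** Absence of both habenular markers indicates an early progenitor problem. Intact cxcr4b with diminished brn3a suggests trouble afterwards. Further ages and assays are needed to separate failed specification, delay and cell death. Make no claim about the ventral habenula, whose origin is different.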